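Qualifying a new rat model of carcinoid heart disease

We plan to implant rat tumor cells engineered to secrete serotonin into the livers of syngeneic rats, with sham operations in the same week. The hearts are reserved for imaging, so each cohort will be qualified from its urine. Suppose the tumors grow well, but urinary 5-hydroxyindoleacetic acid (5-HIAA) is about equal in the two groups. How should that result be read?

Do not fail the cohort on that result. In mice with serotonin-secreting liver melanomas, 5-HIAA can remain near control levels while urinary serotonin rises and the right heart valves enlarge. The cause is unknown, and results differ between labs. In rats, treat this as a risk and test for it as follows.

1. Set up about seven tumor-bearing rats and seven concurrent shams. If possible, add rats with unmodified tumors of matched burden, because tumor burden could account for part of any rise.
2. Collect 24-hour urine in individual metabolic cages and store it at −20 °C. This gives a value for each animal and leaves the heart intact.
3. Thaw the urine, centrifuge at 2,000 × g for 10 minutes at 4 °C to remove debris, and acidify to pH 2–3.
4. Measure serotonin itself along with 5-HIAA and creatinine. This step matters most, because an unchanged whole-body metabolite cannot exclude a local excess of its parent compound. Run both markers in triplicate by C18 HPLC with electrochemical detection, using 50–5,000 nmol/L standards.
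5. Confirm with spiked rat urine that serotonin is quantifiable, since it can lie near the detection limit.
6. Calculate log(serotonin/creatinine) for each rat and compare the groups. Creatinine corrects for urine dilution. Treat 5-HIAA the same way to see which marker separates them.
7. If unmodified tumors also raise serotonin, regard the signal as nonspecific and verify the peak by LC-MS/MS.
8. If you need to show selective right heart exposure, compare serotonin in right ventricular and peripheral blood, because urine cannot locate an excess. Use extra rats that will not be imaged.

Keep 5-HIAA if it proves to rise clearly and reproducibly. If only serotonin separates the groups, qualify cohorts on serotonin and report both. If neither rises, measure serotonin in culture supernatant and right ventricular blood before giving up the model.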